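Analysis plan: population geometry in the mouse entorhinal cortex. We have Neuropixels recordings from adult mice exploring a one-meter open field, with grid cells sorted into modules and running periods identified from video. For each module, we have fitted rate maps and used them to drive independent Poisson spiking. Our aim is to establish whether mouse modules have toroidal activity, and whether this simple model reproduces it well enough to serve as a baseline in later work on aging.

The customary approach is to thin all datasets by one rule, often random sampling, but that rule can determine the ranking. Recorded tori emerge in the most active vectors and fade under random sampling, whereas Poisson tori do the opposite. High activity probably picks out reliable oscillation peaks in recordings and mere noise in the model. The evidence is thin and comes from rats, so we will measure the effect in mice.

1. We will draw two subsets from every dataset's running periods: the 15,000 vectors with the highest mean activity and 15,000 random vectors. Both belong to the primary analysis.
2. We will add a simulation whose rates are all multiplied by one shared, rectified sum of cosines, scaled to average one, with frequencies from our spike spectra. It should respond to selection as the recording does.
3. Every subset will undergo projection onto six principal components, density-based reduction to 1,200 points, and persistent homology through H2.
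4. We will score H1 and H2 separately as Γ = 1 − d(B/u(B), R/u(R)). Here d is bottleneck distance, B is the barcode, and u is the largest difference in births or deaths between any two of a barcode's bars. The reference R keeps the two longest H1 bars and longest H2 bar, shrinking the others to their dimension's minimum length. The recording's reference will measure resemblance. Each dataset's own reference, with its second H1 bar lengthened to match the first, will measure clarity.
5. Both scores must be high. We will calibrate against shuffles, treating 0.6 with the unlengthened reference as a rough guide. To check coexistence, the longest H1 bar's death minus the longest H2 bar's birth should be clearly positive.
6. We will run about 20 simulations and random draws, reporting every dataset under both rules and stating any reversal. Failure under the unfavorable rule alone will never count as absence of a torus.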